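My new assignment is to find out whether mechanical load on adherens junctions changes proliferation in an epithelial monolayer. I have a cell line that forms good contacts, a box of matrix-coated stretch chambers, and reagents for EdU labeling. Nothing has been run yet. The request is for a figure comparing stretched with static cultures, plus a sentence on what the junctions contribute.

What else will I be pulling on? The load passes through matrix adhesions first, so I may activate focal adhesion kinase (FAK) and drive proliferation while the junctions suppress it. Two equal bars could hide both effects. Finding almost no focal adhesions would not reassure me, because FAK can respond anyway.

So FAK inhibition belongs in experiment one. I need static and stretched pairs with vehicle, with inhibitor, and with inhibitor plus either control or α-catenin knockdown. The knockdowns must get the drug, or there may be no decrease for them to remove.

I will add PF-573228 two hours early and keep it there, starting at 10 µM and adjusting against basal phospho-Tyr925 staining and cell health. Then come eight hours at 20% stretch, with EdU for the last two.

Each pair gives a stretched-to-static ratio, whose logarithm I will compare over at least four repeats. Suppression that appears with the drug and requires α-catenin would point to junctions.

Other groups have had mixed results, and some epithelia divide more under load. I will check which way mine go, then block FAK a second way.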